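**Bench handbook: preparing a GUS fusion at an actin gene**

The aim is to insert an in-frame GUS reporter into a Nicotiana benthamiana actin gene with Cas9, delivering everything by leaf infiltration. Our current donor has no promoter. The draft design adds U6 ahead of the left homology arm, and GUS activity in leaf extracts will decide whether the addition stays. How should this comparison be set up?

1. Build promoterless, forward left-U6 and reverse right-U6 donors. In infiltrated leaves at NbPGK, right-end U6 raises signal about fourfold, while left-end U6 gives no detectable gain. The draft alone could therefore make us discard a useful promoter. At actin, treat the right end as the leading candidate.
2. Give each donor 1-kb arms, intron-containing GUS and two flanking guide sites for release. Change guide sites within the arms synonymously to prevent cutting there.
3. Use one Cas9 and guide vector, so only the donor differs. Because the locus is new, add nuclease-free versions, as unintegrated donor might contribute signal.
4. Resuspend Agrobacterium to OD600 0.8 in 10 mM MgCl2, 10 mM MES and 150 µM acetosyringone, pH 5.6. After 3 hours at room temperature, infiltrate four- to six-week-old plants.
5. Two days later, pool three leaves per plant, measure GUS and normalize to the promoterless donor. Run three independent experiments to cover batch variation.
6. Advance the placement that most raises nuclease-dependent signal, which you should expect to be the right end.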